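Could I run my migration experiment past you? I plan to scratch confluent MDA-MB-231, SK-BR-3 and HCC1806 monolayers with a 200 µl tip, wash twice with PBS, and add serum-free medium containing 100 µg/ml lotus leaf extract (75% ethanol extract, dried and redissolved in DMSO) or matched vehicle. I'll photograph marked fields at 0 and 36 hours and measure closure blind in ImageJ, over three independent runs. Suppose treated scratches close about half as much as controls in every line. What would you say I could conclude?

I'd start with how the gap gets filled. A 200 µl tip leaves roughly 500 to 800 µm, and edges advancing at a rough 3 to 10 µm per hour would together cover about 200 to 700 µm in 36 hours. Crawling alone can therefore supply the closure. MDA-MB-231 controls might finish early, but that would understate the inhibition, while slower SK-BR-3 will give a smaller signal.

Could the extract merely be stopping division? These lines double in roughly one to two days with serum, but confluent and serum-free I'd guess they add only 10 to 30% over the assay. Most of those cells arise far behind the edge and simply pack the sheet more tightly. To explain the result, division would have to drive half of control closure in all three lines, and the extract would have to abolish it. That seems unlikely.

Killing deserves more thought. If flavonoids make up roughly a tenth of the extract, the cells see a few tens of micromolar, with no albumin to bind them. That could affect signalling or survival, so I can't dismiss toxicity from the dose alone. However, enough death to halve the advance should generally leave rounded cells, floating debris and holes behind the edge, all visible in the photographs. A few percent of dead cells would not do it. A live/dead stain on the same wells at 36 hours would settle borderline cases.

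Provided the treated sheets remain intact and viable, I'd conclude that 100 µg/ml extract reduces migration of all three lines in this assay, with about half the closure of vehicle controls. Slower division is probably a minor contributor. If the sheets are visibly thinning, I'd lower the dose before making that claim. The result would not identify a mechanism or demonstrate an effect on invasion or metastasis.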